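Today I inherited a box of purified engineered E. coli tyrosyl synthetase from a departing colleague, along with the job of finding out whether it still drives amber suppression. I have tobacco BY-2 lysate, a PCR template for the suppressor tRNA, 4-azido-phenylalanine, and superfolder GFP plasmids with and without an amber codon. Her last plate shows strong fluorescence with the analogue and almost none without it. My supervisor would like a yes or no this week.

Simply repeating her plate could fool me. Tobacco enzymes apparently attach this analogue to the suppressor tRNA too, so even spoiled stock could give analogue-dependent fluorescence. That effect is not well characterized, and I need its size in my lysate.

I will run replicate complete wells (C) beside wells omitting just the synthetase (H) and amber-free GFP wells (R). After subtracting a template-free blank, I will calculate (C − H)/R. My answer is yes only if C repeatedly exceeds H. If both approach R, I will retry with less analogue before judging.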